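Whenever you collect things by what they stick to, you risk describing only the sticky ones. Biochemists meet this when they pull a protein from solution with an antibody that recognises its shape. The captured molecules can have fewer missing sugars than the population overall, possibly because those lacking sugars are misshapen and slip past. The measurement is accurate, but it describes a subset.

Let's take that idea to a game plant.

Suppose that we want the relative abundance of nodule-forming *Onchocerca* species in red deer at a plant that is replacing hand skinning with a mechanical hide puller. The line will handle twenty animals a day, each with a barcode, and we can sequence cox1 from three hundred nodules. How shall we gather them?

The puller, like the antibody, takes whatever holds on, and the carcass is the uncaptured remainder. We know that skinning can sort these worms: *O. jakutensis* nodules adhere to the hide, while *O. flexuosa* nodules tend to stay in the back-muscle fascia. This machine might tear along a different plane, so we can only suspect that its hides will make *O. flexuosa* look falsely rare.

To establish composition, inspect both sides of the tear. Stand between puller and trimmer, and pair hides with carcasses by barcode. Search the inner hide, then the fascia from shoulder blades to sacrum, including the thighs on both. Identify worms from each surface and tabulate them separately. That table should tell you how sharply this machine divides the species.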